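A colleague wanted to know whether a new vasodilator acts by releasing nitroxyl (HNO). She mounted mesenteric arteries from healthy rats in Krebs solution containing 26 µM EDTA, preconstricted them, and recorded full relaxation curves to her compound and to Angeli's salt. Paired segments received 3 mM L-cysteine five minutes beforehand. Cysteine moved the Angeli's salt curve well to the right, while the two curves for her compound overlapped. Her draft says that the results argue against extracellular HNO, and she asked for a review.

Her reading is right. Overlapping curves are misleading when they come from chelator-free buffer, where cysteine can fail to inhibit even a known HNO donor in these arteries. The suspected, though unproven, reason is that trace copper oxidizes HNO to nitric oxide, which relaxes the vessel despite the cysteine. Her Krebs contained EDTA, however, and the inhibition of Angeli's salt shows that the amount was sufficient. She can finish the analysis in the usual way.

1. Fit each curve to obtain the maximal relaxation and the pEC50, which is the negative logarithm of the molar concentration giving half the maximal effect.
2. For each animal and each vasodilator, calculate ΔpEC50 as the control pEC50 minus the pEC50 with cysteine. Convert the mean to a fold shift using 10^ΔpEC50.
3. Calculate the change in maximal relaxation as well. A lower maximum would count as inhibition even without a rightward shift.
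4. Give confidence intervals for both changes, so that readers can see how much inhibition of her compound the data exclude.
5. Show the Angeli's salt curves beside those for her compound, and state the buffer composition, cysteine concentration and incubation time.

She can then keep her conclusion: cysteine inhibited a known donor but did not detectably inhibit her compound under the same conditions, which argues against extracellular HNO as the mediator. The word "extracellular" should stay, since a scavenger in the bath may miss HNO formed inside cells.

There is no reason to repeat the work in a different buffer. If she later extends it to another group, such as diabetic rats, that group will need its own Angeli's salt control. For the healthy arteries in this draft, the necessary control is already in hand.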